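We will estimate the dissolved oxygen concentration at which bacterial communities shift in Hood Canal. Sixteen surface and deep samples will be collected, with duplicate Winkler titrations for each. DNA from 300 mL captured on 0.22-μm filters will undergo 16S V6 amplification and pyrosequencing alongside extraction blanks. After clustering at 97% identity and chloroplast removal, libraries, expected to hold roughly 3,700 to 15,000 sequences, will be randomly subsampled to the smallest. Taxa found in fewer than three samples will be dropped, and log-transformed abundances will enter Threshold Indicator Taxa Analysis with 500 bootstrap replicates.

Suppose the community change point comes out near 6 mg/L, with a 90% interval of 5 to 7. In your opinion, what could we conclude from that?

You could conclude that, across the waters sampled, bacterial community composition changes most sharply at around 6 mg/L dissolved oxygen, plausibly anywhere from 5 to 7. Even the lower limit is well above the conventional hypoxia threshold of about 2 mg/L, so the community shifts in water that would not be classed as hypoxic.

Subsampling removes about three quarters of the reads from the largest library, which raises the question of whether another draw would give another threshold. For that to happen, the result would have to rest on taxa so rare that their detection is a matter of chance. At 3,700 reads, a taxon at 1% abundance yields about 37 reads, give or take roughly six, which is small beside the severalfold changes that mark a strong indicator. Rare taxa are noisier, but the three-sample filter removes the most sporadic, and the community change point combines evidence across many taxa. The draw is also random with respect to oxygen, so it has no preferred direction. A different draw might alter a few marginal indicators, but it is very unlikely to move the threshold materially against an interval 2 mg/L wide.

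The precision is set mainly by having sixteen samples and by where they fall along the oxygen gradient, which is the variation the bootstrap addresses. Winkler error, roughly 0.1 mg/L or less, is minor on this scale.

As with any field gradient, the threshold describes an association, since oxygen varies with depth, temperature and salinity in a stratified fjord. A fair statement would be: “Bacterial community composition in the sampled Hood Canal waters shifted at approximately 6 mg/L dissolved oxygen (90% bootstrap interval, 5 to 7 mg/L), well above the conventional threshold for hypoxia.”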